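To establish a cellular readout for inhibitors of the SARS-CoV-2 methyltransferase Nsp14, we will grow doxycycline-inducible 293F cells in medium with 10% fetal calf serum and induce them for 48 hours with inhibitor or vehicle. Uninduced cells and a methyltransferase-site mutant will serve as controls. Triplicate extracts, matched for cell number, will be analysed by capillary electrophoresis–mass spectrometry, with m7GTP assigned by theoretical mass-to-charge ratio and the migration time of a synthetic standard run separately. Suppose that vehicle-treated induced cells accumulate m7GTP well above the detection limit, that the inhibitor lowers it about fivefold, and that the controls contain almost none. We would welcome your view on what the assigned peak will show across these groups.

The synthetic standard and the cell extracts differ in more than their m7GTP content. Extracts carry salts, abundant nucleotides and traces of medium, which can alter stacking and shift migration times. That error does not cancel against a standard run separately, so a neighbouring compound of matching mass, such as another methylated GTP isomer, could in principle be assigned instead.

For this to change the reading, however, the other compound would have to supply much of the peak while being nearly absent from both uninduced cells and cells expressing the methyltransferase-site mutant. Those controls share the medium and extraction, and the induced mutant also accounts for doxycycline and protein expression. The compound would further have to fall with the inhibitor. A serum component or ordinary background metabolite would not behave this way, whereas m7GTP would, because Nsp14 is a guanine N7 methyltransferase that can methylate free GTP. Methylation at N7 also adds a positive charge, helping to separate it from isomers methylated elsewhere. Misassignment is therefore unlikely, and spiking one extract with standard would be a simple confirmation.

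The comparison between groups also assumes similar recovery and ionisation. Matching cell number does not guarantee this, since active Nsp14 can affect translation and cell physiology. Nevertheless, these are extracts of the same line prepared in the same way, so the shared matrix effects should largely cancel. Residual differences of perhaps tens of percent, as a rough estimate, could adjust the ratio but would not plausibly create a fivefold fall or nearly empty controls.

The assigned peak should therefore represent m7GTP and track Nsp14 methyltransferase activity in the cells. It will be large in induced, vehicle-treated cells, about one fifth of that size with inhibitor, and near background in uninduced and mutant cells. This supports the planned readout, with the inhibitor reducing m7GTP accumulation by about 80%.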